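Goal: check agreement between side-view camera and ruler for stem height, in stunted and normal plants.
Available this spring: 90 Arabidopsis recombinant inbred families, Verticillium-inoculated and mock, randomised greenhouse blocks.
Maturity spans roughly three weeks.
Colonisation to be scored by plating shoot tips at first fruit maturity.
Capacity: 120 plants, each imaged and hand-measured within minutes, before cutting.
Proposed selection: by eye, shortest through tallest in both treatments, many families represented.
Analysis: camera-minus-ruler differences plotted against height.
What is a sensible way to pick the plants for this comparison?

Choosing plants by eye would be a problem if you wanted to estimate average height, the effect of Verticillium or differences among families. Here, though, each plant is compared with itself, and what matters is whether the sample covers the heights and shapes the camera will meet. A random draw would mostly supply middling plants and could leave you with few of the severely stunted ones, where a small absolute error matters most.

Deliberately including the extremes would flatter a correlation coefficient, but you are plotting differences against height, so the wide range simply helps reveal whether bias or scatter changes with size. There is some risk of favouring tidy, upright specimens, although your selection criterion is height, and you are choosing before seeing any disagreement between methods. Taking the full range in both treatments and across many families should also bring in varied architecture, and lets you compare short diseased plants with naturally short healthy ones where their heights overlap.

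The three-week spread in maturity could matter if the two measurements were made on different days. With only minutes between them, growth is negligible, and a plant measured late is as valid a pair as one measured early. Removing shoot tips for plating would certainly change height, but both measurements precede cutting. Neither method damages the plant enough to threaten colonisation scoring. Greenhouse position may affect how tall a plant grows, but that true height is shared by both readings, so there is no need to balance this subset exactly across blocks.

As for numbers, 120 plants cannot characterise agreement separately for 90 families, but that is not your goal. Roughly 60 per treatment should give a useful estimate of the average difference and its spread, and show any substantial trend with height.

Pick them as you proposed, by eye from shortest to tallest in both treatments, with many families represented.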